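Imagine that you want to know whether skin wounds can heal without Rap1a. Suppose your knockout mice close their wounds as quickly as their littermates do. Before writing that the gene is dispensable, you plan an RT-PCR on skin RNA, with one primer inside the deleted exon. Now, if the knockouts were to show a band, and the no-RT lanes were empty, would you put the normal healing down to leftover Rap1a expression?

That band cannot support that explanation, because true Rap1a knockouts give one too. The mouse genome holds two retrocopies, reinserted versions of the spliced message, with both your primer sites. They make RNA, so your no-RT lanes stay empty. Find them by searching genome assemblies with the mRNA when you design primers. Then sequence the knockout and wild-type bands, cloning if traces are mixed. If the knockout has parental bases, investigate contamination, genotyping and the deletion. If it has only the copies' variants, drop that band as evidence of a leaky knockout.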